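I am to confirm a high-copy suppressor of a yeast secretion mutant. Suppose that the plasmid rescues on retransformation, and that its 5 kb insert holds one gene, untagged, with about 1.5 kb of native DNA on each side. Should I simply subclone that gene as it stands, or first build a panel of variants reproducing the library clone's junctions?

Retransformation already excludes a suppressor mutation in the host. What catches my eye is that a library fragment is standing in for a normal gene. Foreign residues can change a protein's interactions, and when an insert ends inside a gene, a vector-encoded tail can cause rescue that a tagged subclone then falsely confirms.

That requires translation to cross a junction, or a tag to be added. Here the ribosome starts and stops well inside yeast DNA, and there is no tag. The junction panel would have no altered protein to reproduce.

I will take the simple route, moving the gene with its promoter and 3′ UTR into the same vector. I will spot it beside the library plasmid and empty vector, and call comparable rescue dosage suppression.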